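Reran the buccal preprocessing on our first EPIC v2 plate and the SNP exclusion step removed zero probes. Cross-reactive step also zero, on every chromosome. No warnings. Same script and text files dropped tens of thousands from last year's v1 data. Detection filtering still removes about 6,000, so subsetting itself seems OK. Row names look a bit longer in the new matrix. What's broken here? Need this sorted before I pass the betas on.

Your exclusion lists almost certainly no longer match the row names. EPIC v2 adds a suffix to probe IDs, such as _TC21 or _BC11, so exact matching against v1 IDs silently finds nothing. Detection filtering still works because it uses names from the same dataset.

To confirm, create base_id <- sub("_.*$", "", rownames(betas)) and compare sum(rownames(betas) %in% bad_ids) with sum(base_id %in% bad_ids), where bad_ids is your combined list. You should get zero and then thousands. If both are zero, inspect head(bad_ids) for a wrong column, quotes or whitespace.

Filtering with betas[!base_id %in% bad_ids, ] gets the old lists working, but they miss new probes and may misjudge redesigned ones. For the handover, use a v2 mask, such as the Zhou lab's through SeSAMe, matched on full IDs. Check that your annotation is also v2, which uses hg38.

Keep the suffixes until filtering is finished, because several thousand sites have replicate probes and stripping them creates duplicate names. If the recipient needs v1 style IDs, collapse the survivors with SeSAMe's betasCollapseToPfx and tell them which mask you used. Finally, make the script stop whenever an exclusion list matches nothing.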